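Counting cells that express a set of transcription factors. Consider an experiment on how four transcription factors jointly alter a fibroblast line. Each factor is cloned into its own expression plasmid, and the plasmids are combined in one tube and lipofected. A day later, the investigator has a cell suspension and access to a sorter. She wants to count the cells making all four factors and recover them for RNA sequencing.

The usual first choice is to sort on one fluorescent marker. Yet although thousands of plasmid copies enter each cell, only about a third of expressing cells may detectably express all four, and additional DNA does little to help. Instead, give every plasmid a distinct reporter, compensate using single-plasmid transfections, and set each threshold with a mix omitting that plasmid. Count and collect live singlets exceeding all four thresholds. Evidence for the one-third figure is limited, so measure the all-positive fraction in a pilot and size the sort from it.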